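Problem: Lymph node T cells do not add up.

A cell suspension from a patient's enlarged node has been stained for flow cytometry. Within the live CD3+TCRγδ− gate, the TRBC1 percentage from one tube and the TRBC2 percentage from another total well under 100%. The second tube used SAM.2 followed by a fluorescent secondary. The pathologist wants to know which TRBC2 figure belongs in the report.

Such gaps arise when weakly labeled cells blend into the negative peak, or when cells truly lack both chains, as some tumors do. Indirect SAM.2 staining can overlook a substantial share of TRBC2+ cells, at times over a third. Its performance is inconsistent between laboratories, so establish how yours behaves.

1. Put anti-TRBC2 and conjugated JOVI.1 (anti-TRBC1) in one panel. Rule out secondary cross-reactivity and weakened JOVI.1 staining.
2. Run blood from several healthy donors. Expect two clear populations, leaving only a few percent doubly negative.
3. If the gap appears there too despite crisp TRBC1 staining, switch to a reagent such as JX1.1 and retest.
4. Restain the node with the validated pair and report TRBC2+ cells out of all αβ T cells. Investigate any remaining double negatives.

Do not rescale the single positives to 100%, which preserves bias and could conceal a tumor. Do not substitute the TRBC1-negative fraction either. That fallback suits only healthy cells with two clean peaks, and even noncancerous patient samples can show spurious dim subsets with TRBC1 alone.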